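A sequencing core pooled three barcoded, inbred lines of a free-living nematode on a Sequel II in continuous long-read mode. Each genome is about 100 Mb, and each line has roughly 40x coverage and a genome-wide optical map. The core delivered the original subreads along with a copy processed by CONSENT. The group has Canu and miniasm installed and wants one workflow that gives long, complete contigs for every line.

The workflow follows from how the reads are made.

Each subread is one noisy pass over a molecule. Two reads from the same locus, with error rates e1 and e2, disagree at roughly e1 + e2 of their positions. Correction lowers these rates, but each corrector leaves its own residual errors and may shorten reads.

An assembler joins only reads whose overlaps pass its filters. Whether reads are corrected well enough therefore depends on the assembler. Canu's strict overlap and trimming filters may reject what miniasm accepts. That explanation is untested, but substituting CONSENT for Canu's correction can cut NGA50 roughly ten- to thirtyfold at this genome size and lose a third of the assembly, even when miniasm handles those reads well.

1. It follows that Canu should get raw subreads: `canu -p line1 -d line1 genomeSize=100m -pacbio raw.fastq.gz`.
2. Shortened reads may stop bridging repeats, so correction can fragment miniasm assemblies too. Compare correcting first with assembling raw reads and then polishing. Check base accuracy, since miniasm copies read errors into contigs.
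3. Lost overlaps mean short or missing contigs. Divide both total length and length in contigs over 50 kb by genome size, expecting values near one. With a reference, also check NGA50 and misassemblies. If Canu has collapsed on CONSENT reads, restart from raw reads before tuning.
4. Evidence from real reads is thin, and small or simulated genomes can mislead, so rank complete pipelines on a full line. Miniasm may win.
5. True overlaps join neighboring sequence, so the map can guide the corrected-read miniasm assembly. Digest contigs computationally and align them to the map, keeping weak placements. Number fragments along each chromosome and label reads with those spanned by their best contig alignment, leaving reads on unplaced contigs unlabeled. Renumber to close gaps, then run Kermit without label propagation to remove overlaps lacking shared or adjacent labels. Confirm any gain against the unguided assembly.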